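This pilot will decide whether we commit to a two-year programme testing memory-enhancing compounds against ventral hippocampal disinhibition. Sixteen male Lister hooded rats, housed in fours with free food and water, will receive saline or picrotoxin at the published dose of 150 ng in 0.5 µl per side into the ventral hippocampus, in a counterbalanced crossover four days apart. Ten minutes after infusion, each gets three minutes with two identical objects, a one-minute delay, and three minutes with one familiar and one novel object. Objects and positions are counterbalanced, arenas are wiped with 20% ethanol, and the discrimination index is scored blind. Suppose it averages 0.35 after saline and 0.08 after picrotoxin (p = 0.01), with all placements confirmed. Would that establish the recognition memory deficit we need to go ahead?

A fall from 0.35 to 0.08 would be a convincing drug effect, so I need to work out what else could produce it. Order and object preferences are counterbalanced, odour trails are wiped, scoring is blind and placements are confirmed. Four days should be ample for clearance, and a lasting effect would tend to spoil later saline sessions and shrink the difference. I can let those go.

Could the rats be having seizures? Picrotoxin is a convulsant, and my only reassurance is that the dose has been published. That tells me someone found it usable, but leaves the margin below seizure threshold unknown. Nothing in this pilot measures that margin, and counterbalancing cannot remove something that comes with the drug.

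Argument takes me no further, since free food and water and a gentle task might even suggest a low risk. What a small amount of experimental evidence indicates is that 150 ng can produce seizure-related signs in most rats under just such conditions, and that 100 ng is not reliably clean. Both can also reduce exploration of the sample objects, so a rat may have learned little to begin with. Findings vary between laboratories, and how much of a deficit these effects explain is unsettled, which is why I need a local check.

I would therefore not commit on a fall from 0.35 to 0.08. I would watch each rat for thirty minutes from infusion, recording wet dog shakes, twitching, wild running and convulsions, and compare sample exploration between treatments. If either shows a problem, I would step the dose down to 100 ng and below until it clears, and go ahead only if the deficit remains.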